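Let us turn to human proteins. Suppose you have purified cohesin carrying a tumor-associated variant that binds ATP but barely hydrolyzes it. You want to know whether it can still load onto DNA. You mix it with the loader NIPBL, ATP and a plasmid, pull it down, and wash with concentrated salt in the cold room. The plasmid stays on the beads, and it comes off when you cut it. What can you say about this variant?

If you call it competent for loading, you may be counting complexes that never finished. Before hydrolysis, cohesin and its loader enclose DNA in a channel between the loader and Smc3. Cold salt breaks their electrostatic grip but leaves the channel shut. Circles stay and linear molecules slide out, so your cutting control passes either way.

What separates the states is prolonged warmth in high salt, which removes the intermediate and spares loaded rings. Split your washed beads in buffer with 500 to 750 mM NaCl and no nucleotide. Give one half an hour at 32°C and leave the other on ice. Save the supernatants, wash cold, rinse in low salt and elute. Completed loading is twice the DNA in the warmed half divided by total input, judged against a no-nucleotide reaction.

Now, those conditions come from fission yeast, so calibrate them for human proteins. Follow wild-type cohesin over time, and choose a point where the ADP·BeF₃ signal has bottomed out while the ATP signal remains. Confirm that cohesin stays on the beads, and then judge your variant.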